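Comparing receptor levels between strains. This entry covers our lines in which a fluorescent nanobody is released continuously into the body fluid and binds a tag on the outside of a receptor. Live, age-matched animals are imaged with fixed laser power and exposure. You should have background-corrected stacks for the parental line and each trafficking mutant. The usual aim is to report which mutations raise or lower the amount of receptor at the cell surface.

Ranking strains by brightness can mislabel an uptake defect as surface loss, because this label also reports receptor that has already gone inside.

1. Sum punctate and diffuse fluorescence separately in controls, since the larger pool governs interpretation.
2. Locate puncta with endosome and coated-pit markers, since surface clusters also look punctate. Never assume endosomes are dark.
3. Record each mutant's intensity and puncta density. Where internal signal dominates, blocking endocytosis should lower both.
4. Confirm surface changes with a surface-selective readout, because a dimmer cell may carry more surface receptor.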